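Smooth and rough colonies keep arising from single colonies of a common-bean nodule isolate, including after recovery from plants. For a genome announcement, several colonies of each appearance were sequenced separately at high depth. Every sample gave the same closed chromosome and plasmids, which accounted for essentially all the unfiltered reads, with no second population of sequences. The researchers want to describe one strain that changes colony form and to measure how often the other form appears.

There are two ways for one colony to yield two types. Its founder may be a cell whose descendants change appearance, or a clump containing different organisms. Both predict persistence through streaking and, because nodules can be shared, through plants. When persistence is the only evidence, one must therefore vortex a colony with sodium deoxycholate for five minutes at maximum speed and see whether its descendants breed true.

The explanations make different predictions about DNA, however. If separate organisms produced the smooth and rough colonies, the samples would contain different genomes, or two sets of reads in varying proportions. If one organism produced both, every sample would contain essentially the same genome. That is what these researchers have, so the clump explanation is excluded and no separation step is needed.

They can describe a dimorphic strain and count in the ordinary way. They should plate dilutions from several colonies of each form, grown for equal times. For each starting colony, the frequency of the alternative form is the number of colonies showing that form divided by the total counted.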